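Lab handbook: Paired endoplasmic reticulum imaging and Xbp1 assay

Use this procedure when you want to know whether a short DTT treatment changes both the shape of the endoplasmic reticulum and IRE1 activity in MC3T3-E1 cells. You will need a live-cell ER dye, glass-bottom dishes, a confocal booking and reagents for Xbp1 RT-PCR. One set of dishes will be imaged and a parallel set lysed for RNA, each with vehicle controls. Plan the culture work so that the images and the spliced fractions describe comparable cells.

1. Seed a full day before adding DTT or taking baseline samples. Passaging alone makes MC3T3-E1 cells splice Xbp1 substantially, with a maximum at about 6 hours and recovery by 24 hours. Seeding on the morning of your booking risks pairing "unstressed" images with RNA from cells whose IRE1 is active.
2. Plate the imaging and RNA sets together in the same type of dish. The surface affects how much splicing occurs. The response is known on plastic and is not established on glass, so keep the full wait and use glass for both sets.
3. Go by the clock, even if the cells look flat sooner. Attachment and spreading drive part of the splicing, and lifting with EDTA instead of trypsin does not prevent it.
4. After 24 hours, stain both sets alike and add DTT or vehicle. The vehicle is needed for comparison, but it cannot remove a background left by passaging.
5. Image and lyse at matching times, so that the cultures are equally old. Report spliced over total Xbp1 beside the corresponding images.

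Whenever you book the confocal, book the hood for the previous day.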